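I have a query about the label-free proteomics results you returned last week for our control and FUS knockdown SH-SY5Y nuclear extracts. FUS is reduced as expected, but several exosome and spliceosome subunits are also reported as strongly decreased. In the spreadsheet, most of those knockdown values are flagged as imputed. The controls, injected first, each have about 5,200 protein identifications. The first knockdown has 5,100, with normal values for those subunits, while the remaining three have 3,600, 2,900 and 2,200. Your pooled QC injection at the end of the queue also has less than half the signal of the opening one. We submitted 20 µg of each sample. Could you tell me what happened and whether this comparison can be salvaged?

The most likely explanation is that our LC-MS system lost sensitivity during the queue, and the comparison should be salvageable by reinjection. Identifications fall progressively, and the pooled QC also lost signal, which your knockdown cannot explain. I'm sorry, as we should have caught this before returning the results and should not have run the groups in blocks.

As sensitivity fell, weaker proteins went undetected and imputation replaced them with low values, creating apparent decreases. Please set aside the current fold changes. The first knockdown suggests those subunits are unchanged, although one sample cannot establish that.

I suggest we proceed as follows:

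1. We will review the QC traces to locate the fault. Lower intensity with stable retention times suggests a fouled emitter or source, needing replacement or cleaning. Pressure changes, shifted retention or broad peaks point to the column or a leak. If a fresh standard runs normally, we will check the vials for losses in the autosampler.
2. Once a standard digest confirms normal performance, we will reinject all eight samples in randomized control and knockdown pairs, with a pooled QC about every four injections. Each run typically uses 1 µg or less, so your 20 µg should have left enough, but we will confirm what remains.
3. We will repeat the analysis, requiring at least three measured values per group for fold changes and listing proteins detected in only one group separately.

If the same three samples remain poor while the QCs hold steady, they may contain a contaminant, such as detergent, that caused the fouling. We would then prepare all eight again with SP3 cleanup, so please keep any remaining extract at −80 °C.

Renormalizing the existing data cannot recover the missing measurements. If you need an interim answer, blot your extracts for FUS and one or two of the affected subunits.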